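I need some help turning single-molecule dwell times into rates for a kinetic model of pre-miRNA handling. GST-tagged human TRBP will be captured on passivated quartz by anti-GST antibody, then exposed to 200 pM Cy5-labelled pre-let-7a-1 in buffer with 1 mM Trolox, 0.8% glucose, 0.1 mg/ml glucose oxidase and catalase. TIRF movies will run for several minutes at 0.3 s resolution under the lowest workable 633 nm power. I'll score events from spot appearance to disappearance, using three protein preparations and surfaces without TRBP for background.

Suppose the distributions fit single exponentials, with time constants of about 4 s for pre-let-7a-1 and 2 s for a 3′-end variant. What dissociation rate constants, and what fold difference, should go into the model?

Your laser also bleaches Cy5, so spots disappear at the sum of the dissociation and bleaching rates. To matter much, the bleaching lifetime would need to be around 10 to 20 s or less. With Trolox, oxygen scavenging and low power, I'd roughly expect a minute or longer. A 60 s lifetime would only correct your rates to 0.23 and 0.48 s⁻¹, barely changing the ratio.

Glucose oxidase also produces gluconic acid, which could alter binding by lowering the pH. Over several minutes in fresh, well-buffered solution in a closed chamber, that drift should be small.

GST dimerizes and the antibody is bivalent, so neighbouring TRBP molecules could recapture an RNA and lengthen its dwell. Variable clustering would tend to produce a long tail, which your single exponentials argue against. A uniform effect isn't excluded, but both RNAs encounter the same construct, and nothing here warrants a correction.

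Use the reciprocals of the time constants: about 0.25 s⁻¹ for pre-let-7a-1 and 0.5 s⁻¹ for the variant, which therefore dissociates about twofold faster. Describe them as rates measured for surface-tethered GST-TRBP.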